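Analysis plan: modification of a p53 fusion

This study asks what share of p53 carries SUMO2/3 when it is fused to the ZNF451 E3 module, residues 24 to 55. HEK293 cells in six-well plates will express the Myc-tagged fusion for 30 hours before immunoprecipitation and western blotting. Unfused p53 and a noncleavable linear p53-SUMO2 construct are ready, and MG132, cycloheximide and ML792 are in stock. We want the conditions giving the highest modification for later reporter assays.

**Primary condition.** Cells will receive no proteasome inhibitor. Protecting conjugates with MG132 helps only if they are being degraded, and it can instead lower this fusion's modification, probably by stranding SUMO2/3 on other proteins.

**Measurement.** We will lyse in cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide. For Myc precipitates, R equals SUMO2/3 signal over Myc signal. R(fusion)/R(linear standard) estimates the modified share, overstating it when molecules carry several SUMOs.

**Controls.** We will disable both SUMO-interacting motifs, because disabling one can leave enough activity to repress p53. ML792 (5 µM, four hours) should erase true conjugates.

**Secondary analysis.** Because findings elsewhere are mixed, we will compare vehicle, MG132 (20 µM, four hours), cycloheximide (30 µg/mL, begun 30 minutes earlier) and the combination. We will measure R, total fusion, ubiquitin conjugates and free SUMO2/3. Parallel falls in R and free SUMO with stable fusion will suggest depletion, provided conjugates have not moved into the pellet. Only a clear gain will justify adopting MG132.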